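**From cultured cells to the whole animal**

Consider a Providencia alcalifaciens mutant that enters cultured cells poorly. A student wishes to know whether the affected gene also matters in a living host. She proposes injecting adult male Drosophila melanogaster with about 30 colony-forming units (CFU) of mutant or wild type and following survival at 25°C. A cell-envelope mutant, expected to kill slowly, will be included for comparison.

A quick reading of overlapping curves would declare the entry gene unnecessary in flies, when only one dose had been examined. In this infection model, one strain has yielded a mutant that keeps pace with wild type at about 30 CFU but kills later and less often than wild type at about 10. A delay from the envelope mutant would not exclude such a pattern in the entry mutant.

The student should therefore also work just below full lethality. About 10 CFU is a starting point, to be reduced if no flies survive wild type. She needs over 50 flies per group, a buffer control, and survivor counts every 2–6 hours for about four days, analysed by log-rank test. Because tiny inocula vary proportionally more, she should confirm any difference with same-day injections and plate counts showing equal live doses.

A reproducible defect that complementation corrects implicates the gene, though it does not prove that poor entry causes the slower killing. She should accordingly rear enough flies for both doses from the outset.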